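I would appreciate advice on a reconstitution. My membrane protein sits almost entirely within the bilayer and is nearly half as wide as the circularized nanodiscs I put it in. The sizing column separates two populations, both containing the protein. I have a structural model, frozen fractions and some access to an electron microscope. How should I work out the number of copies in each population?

Treat the later population as the likelier home of two copies if the geometry shows crowding, and then verify by counting. The familiar rule that more protein elutes sooner can fail because a closed scaffold has a limited circumference. Extra protein enters at the expense of lipid and can leave a more compact disc.

Take 2 nm off the nominal disc diameter. If two copies placed side by side reach that width, expect an oval particle with little lipid. Estimate the lipid count as 2(A − nP)/0.6, using the enclosed area A and the footprint P, pore included, in nm² for n copies. A steep drop from one copy to two supports the reversed assignment.

Thaw the pools separately and count proteins in cryo-EM class averages, since this behavior is not established across many proteins. Doubling the protein-to-scaffold molar ratio from a calibrated gel provides a second estimate. Total mass may not settle it. Nor will a one-copy marker made with a smaller scaffold, which your two-copy discs could match in elution volume.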